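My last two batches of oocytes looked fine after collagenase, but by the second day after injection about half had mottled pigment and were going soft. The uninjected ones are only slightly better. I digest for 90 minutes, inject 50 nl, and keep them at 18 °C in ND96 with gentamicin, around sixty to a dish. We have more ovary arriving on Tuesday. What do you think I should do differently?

I'd shorten the digestion first. Overdigested oocytes often look fine and fail a day or two later, and your uninjected losses put most of the blame before injection or in culture. Crowding probably makes it worse.

- Tease the ovary into small clumps and rock gently in calcium-free OR2 with about 1 to 2 mg/ml collagenase. Check every ten minutes from 30 minutes, and stop when many cells are free, even if some retain follicles. A new enzyme lot can be much stronger.

- Wash five or six times in calcium-free solution, then let them recover overnight in ND96. Inject only firm, evenly pigmented cells. Your 50 nl and 18 °C are fine.

- Keep 15 to 20 per dish in fresh, filtered ND96 with 2.5 mM pyruvate and 50 µg/ml gentamicin. Change it daily and remove dying cells promptly.

On Tuesday, compare 45, 60 and 90 minute digests, and keep a few hand-isolated oocytes that never see enzyme. If survival falls with digestion time, you have your answer. If even the undigested cells fail, look for cloudy medium, which calls for fresh solutions and added penicillin and streptomycin. Otherwise, suspect the ovary and ask the supplier for tissue from another frog.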